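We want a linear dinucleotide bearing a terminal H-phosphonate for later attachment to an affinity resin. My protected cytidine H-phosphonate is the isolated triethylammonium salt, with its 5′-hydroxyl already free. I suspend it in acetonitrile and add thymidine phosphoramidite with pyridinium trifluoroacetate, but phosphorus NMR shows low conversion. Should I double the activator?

Your word "suspend" suggests undissolved salt, which extra activator will not fix. Use acid and pyridine despite having no trityl, provided your protecting groups allow it. Per millimole, stir with 12 mL of dichloromethane, 10 equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane for 10 minutes. Add 18 equivalents of pyridine, evaporate, and co-evaporate three times with dry acetonitrile. Once the unwashed residue dissolves in acetonitrile, add amidite alone, since residual pyridinium dichloroacetate probably activates it. Precedent is sparse, so try a small portion first.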